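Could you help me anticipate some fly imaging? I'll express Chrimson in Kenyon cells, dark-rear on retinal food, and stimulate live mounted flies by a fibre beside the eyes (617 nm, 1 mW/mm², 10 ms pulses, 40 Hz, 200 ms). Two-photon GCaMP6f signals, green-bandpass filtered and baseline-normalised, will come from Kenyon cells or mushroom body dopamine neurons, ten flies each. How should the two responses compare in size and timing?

The stimulus delivers eight pulses over 200 ms, which should drive Chrimson effectively in retinal-fed flies. Kenyon cells are cholinergic and make direct excitatory contacts onto dopamine neurons in the mushroom body lobes. Each dopamine neuron pools many such inputs, so being downstream need not make its response smaller. Synaptic transmission adds only milliseconds, well below ordinary frame intervals and the rise time of GCaMP6f.

One concern is that the light could produce signals without Chrimson. Flies retain some sensitivity at 617 nm, and this is a bright flash. However, only a small minority of Kenyon cells receive substantial visual input, which is unlikely to rival direct activation of the population. Some dopamine neurons respond to salient stimuli, so a modest contribution is more plausible there. Detector leakage should be strongly suppressed by the green filter, and any remainder would appear in background regions and stop with the pulses, whereas calcium signals outlast them. Flies lacking Chrimson would measure both effects, but neither is likely to dominate.

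The size comparison is less secure because ΔF/F depends on resting fluorescence. Kenyon cells are nearly silent at rest, while dopamine neurons have ongoing activity, which raises their baseline. Indicator expression and compartment also matter, so even a twofold difference would not measure synaptic gain. The imaging laser can raise baselines by weakly exciting Chrimson, although modest power should keep this secondary.

Both populations should therefore show clear, stimulus-locked increases, beginning within the same frame or so. As rough estimates, they should peak 0.2 to 0.5 seconds after onset and decay over one to a few seconds. Amplitudes should be of the same order, with dopamine responses varying more between compartments and possibly matching or exceeding those of Kenyon cells. No synaptic lag should be resolvable, and the exact amplitude ratio will have to be measured.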